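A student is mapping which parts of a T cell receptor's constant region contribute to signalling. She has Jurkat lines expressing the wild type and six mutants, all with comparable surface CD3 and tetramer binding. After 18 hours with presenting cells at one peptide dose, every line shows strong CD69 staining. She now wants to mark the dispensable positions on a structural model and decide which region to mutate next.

**1. What would be wrong with marking all six positions as dispensable?**

The map could dismiss positions that matter. CD69 rises towards a limit, and 18 hours allows an inefficient mutant to join the wild type there. Even a roughly tenfold loss of early sensitivity can disappear. So far, she knows only that each mutant can respond.

**2. Which measurement should the map be based on?**

She should use CD69 after about 4 hours, across a peptide titration in triplicate, recording intensity as well as percentage positive. Each position is scored by dividing the mutant's required dose by the wild type's for the same response. Vehicle, receptor-negative and anti-CD3 controls share that incubation. A mutant with a poor anti-CD3 response is set aside, because its defect may be general.

**3. When can she move on to another region?**

She should first verify her timing, as four hours is not a proven optimum. Sampling at 2, 4, 6 and 20 hours reveals when the wild-type signal is detectable and still increasing. Mutants that still match need an earlier reading or a CD3ζ phosphorylation assay before she dismisses them.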